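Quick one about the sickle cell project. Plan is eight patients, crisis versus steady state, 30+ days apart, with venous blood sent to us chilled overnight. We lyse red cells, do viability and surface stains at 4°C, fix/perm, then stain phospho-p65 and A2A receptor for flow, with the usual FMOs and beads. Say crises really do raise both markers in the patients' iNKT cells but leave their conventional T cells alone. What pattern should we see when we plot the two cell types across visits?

Let's draw steady state and crisis on the horizontal axis, with one line per patient and a panel for each marker and cell type.

Before filling it in, we should ask what the overnight journey does. Phosphorylation can drift before fixation, and receptor levels can too, though chilling slows signalling and largely stops new protein synthesis. Both visits get the same handling, and both cell types share a tube. To invent our pattern, storage would have to affect iNKT cells selectively and mainly in crisis samples. To erase it, storage would have to remove nearly the whole difference in both markers. Some shrinkage, especially for phospho-p65, is more plausible than either.

We also have few iNKT cells, often around 0.1% of T cells or less, so we need enough events. That mainly affects scatter.

So we should see iNKT lines rising from steady state to crisis for both phospho-p65 and A2A in most patients, while conventional T-cell lines stay roughly flat. On a plot of one marker against the other, crisis iNKT cells should move towards the double-positive corner, assuming the same cells raise both, while conventional T cells stay put. Our key comparison is the within-patient change in iNKT cells minus that in conventional T cells, which should be positive for each marker.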